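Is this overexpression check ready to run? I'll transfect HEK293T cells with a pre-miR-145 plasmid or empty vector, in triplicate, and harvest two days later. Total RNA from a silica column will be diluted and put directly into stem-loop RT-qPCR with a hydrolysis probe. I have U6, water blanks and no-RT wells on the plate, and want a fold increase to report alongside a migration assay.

Best answer: One thing separates your groups besides expression: only one receives extra DNA spelling out the sequence being measured. A contaminant confined to the test group looks just like a treatment effect. If it also needs the same enzymatic step as the real target, all the usual blanks can pass.

In this case, plasmid comes through the column, and the empty vector has no insert to match its contribution. Your fold increase is liable to be too high, so you could attribute the migration result to a miRNA dose the cells never had.

Stem-loop assays can respond to precursor-encoding DNA even with a probe. Most of the response depends on reverse transcription, probably because reverse transcriptase copies the DNA, which leaves your no-RT wells unable to exclude it.

Add a digestion first. Give 5 µg RNA 4 units of DNase I in 20 µL for an hour at 37°C, add EDTA to 5 mM, and inactivate at 75°C for 10 minutes. Requantify and reverse transcribe 10 ng beside a matched mock-treated aliquot. Taking ΔCt as miR-145 minus U6, a rise of two cycles after treatment would mean roughly fourfold inflation. Report the treated result.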